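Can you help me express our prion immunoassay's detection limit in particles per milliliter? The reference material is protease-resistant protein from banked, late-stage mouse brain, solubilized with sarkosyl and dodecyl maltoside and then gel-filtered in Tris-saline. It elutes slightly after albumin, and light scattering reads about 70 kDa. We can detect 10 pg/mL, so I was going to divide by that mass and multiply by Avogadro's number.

Your 70 kDa matches the micelles you loaded into detergent-free buffer. They can dominate scattering and apparently release large prions stuck to the column. Late-stage particles are mostly hundreds of kilodaltons to megadaltons, so your count could be severalfold to tens of times too high.

Labs' findings differ, so check your material. Run the load and peak on velocity gradients, one containing detergent, alongside monomer and standards. If the protein outruns a standard, use that mass as an approximate lower bound, making your particle count an upper bound. Meanwhile, report 10 pg/mL with "size undetermined, probably large multimers".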